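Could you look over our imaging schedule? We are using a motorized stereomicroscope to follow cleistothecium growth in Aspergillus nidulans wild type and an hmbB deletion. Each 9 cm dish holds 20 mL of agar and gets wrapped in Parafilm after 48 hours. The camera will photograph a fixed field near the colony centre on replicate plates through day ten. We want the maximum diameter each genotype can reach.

Change the plates first, or you will underestimate the mutant's maximum about twofold. Pour 40–45 mL per dish and leave the lids unwrapped throughout. Removing the Parafilm alone is insufficient, because this mutant apparently needs the intermediate oxygen restriction of deep, unsealed agar. That explanation is unconfirmed, so keep wrapped and shallow unwrapped comparisons.

Aim the camera along the free colony edge, where the few normal-sized bodies arise, and analyse them separately. Extend the schedule to four to six weeks if you also want them full of ascospores, although viability declines as they fill.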